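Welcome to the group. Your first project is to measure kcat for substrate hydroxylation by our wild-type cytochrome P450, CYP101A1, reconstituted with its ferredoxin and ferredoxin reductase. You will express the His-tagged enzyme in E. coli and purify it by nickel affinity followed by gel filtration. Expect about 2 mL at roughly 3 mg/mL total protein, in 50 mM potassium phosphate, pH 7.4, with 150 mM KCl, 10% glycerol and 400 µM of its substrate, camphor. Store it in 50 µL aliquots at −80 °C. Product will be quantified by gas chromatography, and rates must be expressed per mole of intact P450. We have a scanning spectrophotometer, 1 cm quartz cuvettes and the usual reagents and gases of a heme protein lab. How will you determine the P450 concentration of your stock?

I need the concentration of enzyme with an intact heme thiolate, since any inactive protein I count will lower my kcat. A protein assay includes apoprotein and contaminants, while pyridine hemochrome counts heme in damaged enzyme too. The ferric Soret band is convenient, but depends on spin state and discriminates poorly against damaged forms. The reduced CO difference spectrum separates P450 from P420, so it is my natural choice, provided this sample suits it.

Do I have enough signal? Taking about 47 kDa for the tagged protein, 3 mg/mL is at most about 64 µM. One 50 µL aliquot diluted to 1 mL gives 3.2 µM, and the standard difference coefficient of 91 per mM per cm predicts an absorbance of 0.29. That assumes full heme loading, but even a quarter of it is comfortably measurable. Triplicates would cost only three of my forty aliquots.

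Could camphor block CO? Some substrates hinder CO binding, and camphor does slow it, but camphor-bound CYP101A1 readily forms the complex. CO-saturated buffer holds roughly 1 mM, so the dissociation constant would need to reach about 50 µM to cost me 5%, well above the low micromolar values typical here. Camphor also favours reduction and stabilises the enzyme, so I have no reason to remove it. Potassium and glycerol are protective too.

Could dithionite acidify the sample and create P420? A typical 1 to 2 mM is small against 50 mM phosphate. The redox partners are absent from the stock, so they cannot interfere, and gel filtration should have removed the imidazole. Freezing might damage some enzyme, but a thawed aliquot has the same history as those I will use for kinetics.

I am confident that the standard CO difference assay is right. I will dilute thawed aliquots twentyfold in storage buffer, reduce with a little fresh dithionite and record a baseline from 400 to 500 nm. Then I will bubble gently with CO in the hood and scan until the peak near 446 nm stops growing. The peak absorbance minus that at 490 nm, divided by 0.091 and multiplied by twenty, gives my stock concentration in µM.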